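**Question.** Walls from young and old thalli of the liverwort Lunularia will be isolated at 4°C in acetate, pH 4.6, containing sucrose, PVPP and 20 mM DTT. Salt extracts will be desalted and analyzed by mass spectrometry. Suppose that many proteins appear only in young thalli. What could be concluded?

**Model answer.** The comparison assumes that both samples survive preparation equally well, although their protection depends on a pH-sensitive reagent. Where protection is weak, the sample richer in reactive material suffers more, and damage resembles biology.

DTT is mostly unreactive in acid, and older thalli may hold more phenolics, which can attach to proteins once oxidized. Proteins might therefore seem to vanish with age when they have merely become harder to identify. Mature Marchantia browns severely in such buffer, probably in part for these reasons. In Lunularia this is only a suspicion, but absence is not yet established.

Split some old thalli before grinding. Process half as planned, and give the rest 10 mM TCEP, which stays active in acid, alongside the DTT and PVPP, readjusting to pH 4.6. Compare color, gel bands and identifications. If TCEP helps, prepare both ages afresh with it, as gel filtration cannot be relied on to rescue dark extracts.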